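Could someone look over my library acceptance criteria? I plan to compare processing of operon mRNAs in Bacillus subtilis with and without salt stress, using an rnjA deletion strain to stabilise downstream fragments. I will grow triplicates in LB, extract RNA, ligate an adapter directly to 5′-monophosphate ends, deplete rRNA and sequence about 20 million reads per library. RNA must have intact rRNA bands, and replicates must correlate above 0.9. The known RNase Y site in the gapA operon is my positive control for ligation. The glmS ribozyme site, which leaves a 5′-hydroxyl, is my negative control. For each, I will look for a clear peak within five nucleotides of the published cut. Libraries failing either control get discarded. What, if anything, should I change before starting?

The ligase needs a 5′ monophosphate, so an RNase Y product should be captured and the glmS ribozyme product should not. As written, though, you look for a peak at both sites. Passing the negative control would have to mean little or no signal.

Deleting rnjA does more than stabilise the fragments you want. RNase J1 also clears the cleaved glmS RNA, so that fragment should become abundant, and even slight trimming by another nuclease could expose ligatable phosphates within your five-nucleotide window. A good library might therefore show a small peak. J1 also matures 16S rRNA, so I would expect some precursor and wouldn't mistake a slightly larger band for degradation.

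Depletion comes after ligation, which lets rRNA compete for adapter, but excess adapter should cope with that. Twenty million reads is ample for this genome, and triplicates with your correlation threshold seem reasonable.

LB deserves more thought because it supplies little sugar, and CggR represses the gapA operon when glycolytic flux is low. The positive control may start out weak. Salt then changes growth and carbon metabolism, and could change both transcription of that operon and its cleavage. That matters most, because the gapA peak is itself an example of the operon processing you are comparing. If salt abolished it, you would discard sound libraries for showing a real effect and keep those that looked most like the unstressed cells. The glmS control has a related weakness, since its cleavage depends on glucosamine-6-phosphate, and a missing peak could simply mean a missing fragment.

I would keep the design but base ligation acceptance on two synthetic RNAs, one with a 5′ phosphate and one with a 5′ hydroxyl, added in fixed amounts to each extracted sample. Set thresholds beforehand for recovery of the first and near absence of the second, and report gapA and glmS as biological results that cannot disqualify a library. I can't say that salt will shift either site, but I am confident that your discard rule shouldn't depend on their staying put.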